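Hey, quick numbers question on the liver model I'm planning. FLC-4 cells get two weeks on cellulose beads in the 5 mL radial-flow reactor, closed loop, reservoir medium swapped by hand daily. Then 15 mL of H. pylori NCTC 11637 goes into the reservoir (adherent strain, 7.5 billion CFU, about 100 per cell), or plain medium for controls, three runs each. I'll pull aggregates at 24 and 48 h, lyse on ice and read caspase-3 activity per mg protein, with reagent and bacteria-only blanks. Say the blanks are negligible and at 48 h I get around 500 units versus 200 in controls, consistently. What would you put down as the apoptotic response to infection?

Clean blanks show that neither reagents nor bacteria generate the signal, but they cannot show that bacteria stayed with the cells. Washout is therefore the first possibility to weigh. In a closed loop, an adherent strain passes through the bed repeatedly before the first medium change, and that change mainly removes unattached organisms. Loss of bacteria would also pull the result towards the control value, so it could not explain a consistent rise from 200 to 500 units.

The protein denominator is another step that activity blanks do not test, because attached bacteria add protein without adding caspase-3. At roughly 0.1–0.2 pg each, the entire inoculum contains about 1 mg of protein. The stated dose implies 75 million liver cells, containing roughly 15–30 mg. Even complete retention would lower specific activity by only about 5%. A serious distortion would require severalfold bacterial growth with nearly complete retention, and it would again understate the response.

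Finally, the 15 mL addition could differ from plain medium in more than its bacteria. Spent broth could stress the cells in a way that a bacteria-only assay blank would miss. Nothing in the plan indicates that broth will be carried over, however, and the usual resuspension in culture medium makes the control appropriate. Products released by the bacteria during the run, including ammonia, are part of the response to infection in this model, although the design does not separate their effects from those of adhesion.

The result to record is a 2.5-fold caspase-3 specific activity relative to controls at 48 hours, equivalent to an increase of 300 units per mg protein, or 150%, with the interval calculated from the three runs per arm. This supports increased apoptosis following H. pylori infection. It is an average across the sampled aggregates and does not give the percentage of cells dying.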